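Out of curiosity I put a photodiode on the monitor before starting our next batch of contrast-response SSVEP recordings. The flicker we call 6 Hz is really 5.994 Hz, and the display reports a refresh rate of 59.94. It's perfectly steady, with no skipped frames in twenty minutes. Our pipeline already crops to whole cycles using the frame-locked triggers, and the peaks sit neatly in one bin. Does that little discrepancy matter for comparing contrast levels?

No, it doesn't matter. A refresh rate of 59.94 Hz is a standard video timing, and ten frames per cycle gives exactly the 5.994 Hz you measured. That 0.1% difference is physiologically negligible and is the same at every contrast, so it can't bias the comparison.

The only real risk would be spectral leakage from assuming exactly 6 Hz in the analysis. Your whole-cycle cropping already handles that, as the single-bin peaks confirm, so there's no need to reprocess anything.

Go ahead with the batch as it is, and report 5.994 Hz on a 59.94 Hz display, verified by photodiode, in your methods.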